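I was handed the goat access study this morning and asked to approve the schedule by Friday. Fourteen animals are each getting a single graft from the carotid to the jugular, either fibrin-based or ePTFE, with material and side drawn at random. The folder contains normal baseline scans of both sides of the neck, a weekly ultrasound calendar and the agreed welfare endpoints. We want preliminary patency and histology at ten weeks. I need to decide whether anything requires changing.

I would worry about brain edema if both jugulars were receiving grafts, since either material can narrow them within a month or so. Here each goat gets just one, which leaves a healthy jugular draining the head. I will approve the schedule as written, compare the materials as independent groups and count every implant. Stenosis on the operated side remains an ordinary study outcome. The evidence on drainage is slim and not uniform across labs, so I will confirm on the scheduled scans that the opposite vein stays open.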